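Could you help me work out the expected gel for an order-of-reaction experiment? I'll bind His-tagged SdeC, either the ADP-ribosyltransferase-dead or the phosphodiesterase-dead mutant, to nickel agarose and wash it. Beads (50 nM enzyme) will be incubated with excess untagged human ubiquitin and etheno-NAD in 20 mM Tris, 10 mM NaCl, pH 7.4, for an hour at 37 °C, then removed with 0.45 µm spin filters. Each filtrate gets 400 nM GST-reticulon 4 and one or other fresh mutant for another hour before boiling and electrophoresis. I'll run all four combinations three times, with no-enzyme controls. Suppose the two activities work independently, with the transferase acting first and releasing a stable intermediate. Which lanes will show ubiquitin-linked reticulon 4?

SdeC's transferase domain moves ADP-ribose from NAD onto Arg42 of ubiquitin, and it accepts etheno-NAD as the donor. The phosphodiesterase domain then cleaves that adduct, releasing etheno-AMP and joining phosphoribosyl-ubiquitin to a serine on reticulon 4. Each mutant retains the other activity. Because the first enzyme is held on beads far larger than the filter pores, only soluble material passes into the second reaction.

Could the preincubation and filtration strip out or spoil the reagents? Untagged ubiquitin has little affinity for nickel agarose, and although low salt permits some nonspecific sticking, it is present in excess. Ubiquitin, its modified form and etheno-NAD all pass easily through 0.45 µm pores, and an hour at 37 °C and pH 7.4 is mild for them. Reticulon 4 and the second enzyme are added fresh. Losses would have to be nearly complete to erase the product, so at most I'd expect a slightly fainter band.

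Only one combination should therefore show ubiquitin-linked reticulon 4: phosphodiesterase-dead SdeC first, followed by transferase-dead SdeC. The first makes etheno-ADP-ribosylated ubiquitin, and the second attaches it to the substrate. Expect a band roughly 9 kDa above GST-reticulon 4, possibly with a ladder if several serines are modified, in all three repeats.

The reverse order should be negative. Transferase-dead enzyme has no intermediate to work on in the first hour, and it is gone by the time the phosphodiesterase-dead enzyme makes one. Using phosphodiesterase-dead enzyme twice produces modified ubiquitin but never links it, while using transferase-dead enzyme twice produces no intermediate at all. Those three lanes and the no-enzyme controls should show reticulon 4 at its unmodified size.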